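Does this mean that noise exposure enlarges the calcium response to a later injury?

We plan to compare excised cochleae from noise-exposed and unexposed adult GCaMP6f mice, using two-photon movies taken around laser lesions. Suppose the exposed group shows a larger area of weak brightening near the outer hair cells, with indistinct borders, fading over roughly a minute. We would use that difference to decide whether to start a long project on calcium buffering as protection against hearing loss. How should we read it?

Most people would first check that the time course resembles a GCaMP response, then try blocking it with PPADS. Neither test settles this. Excised mouse cochlea can brighten after ablation with no indicator present, and that response also lasts about a minute. PPADS reduces intrinsic activity as well, although its effect isn't established for adults specifically or immediately after ablation.

This brightening occurs after noise trauma too. In adults it is smaller and less frequent than in pups, mainly follows damage and lies mostly in the outer hair cell region, just where you are looking. Its source is uncertain, and evidence from wholly indicator-free animals is thin, so measure it on your own microscope.

Start with about three age-matched, indicator-free mice, and repeat the check for the noise-exposed preparation. Ablate several sites per animal with your usual lesion and imaging settings. Run your normal analysis, then compare raw fluorescence changes, meaning signal minus pre-lesion baseline, with those in the corresponding GCaMP group. Avoid comparing only ΔF/F₀, because the baselines differ. This is the step on which your interpretation depends.

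If the control brightening is negligible, compare the areas as planned. If it is appreciable, carry indicator-free tissue through every condition, including any later buffer or drug treatment. Confirm expression with GFP immunostaining, and draw expressing cells separately from diffuse patches on standard-deviation projections. Analyse only the verified cells. Their outlines may still include intrinsic light, so count a cell as responding only when its change clearly exceeds that of comparable control regions. Then recalculate the extent of the response in each group.

Use the result to justify the buffering project only if the difference survives that comparison. Otherwise, conclude that the exposed tissue shows a wider optical reaction to damage, and leave calcium out of the claim.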